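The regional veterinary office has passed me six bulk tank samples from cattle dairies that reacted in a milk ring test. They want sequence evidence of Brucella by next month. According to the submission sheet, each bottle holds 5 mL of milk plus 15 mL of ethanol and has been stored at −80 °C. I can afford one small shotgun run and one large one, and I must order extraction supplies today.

One shedding cow would be heavily diluted in a tank, so ordinary extraction could spend both runs on bovine DNA. I'm ordering HostZERO. The 75% ethanol is no reason to drop it, as enough Brucella DNA can survive host depletion to show up even at a few dozen cells per mL.

From each mixed bottle I'll spin down 4 mL at 16,000 × g, drain the pellet well and add 200 µL of PBS. Then I'll deplete, and afterwards bead beat for 3 minutes at 50 Hz in a chilled mill. For extracts weaker than 2 ng/µL, my TruSeq Nano input will be 50 µL.

I can't assume full recovery, given how little is known about ethanol tolerance. The small run will therefore compare depleted and undepleted portions, with unspiked milk and a reference control spiked before preservation. Blanks for both extraction kits belong there too, since a jump in Pseudomonadaceae might just be reagent DNA.

If Brucella reads per million, called by Kraken2 and confirmed by BLAST, rise and plainly exceed background, the large run gets depleted libraries.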